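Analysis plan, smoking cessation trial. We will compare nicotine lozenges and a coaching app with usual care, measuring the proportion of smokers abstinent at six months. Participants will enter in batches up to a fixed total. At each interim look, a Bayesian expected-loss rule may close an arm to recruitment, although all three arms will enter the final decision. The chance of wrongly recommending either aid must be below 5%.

We will not borrow the single-stage error rate. In a simulated three-arm Bayesian design, dropping arms by expected loss raises familywise type I error even with the total and final rule unchanged, so ours needs checking. We will simulate at least 5,000 trials with equal quit rates, dropping from the earliest planned look, and count those recommending either aid. If that fraction misses our target, we will add one batch at a time to the first stage, keeping the total fixed. We will adopt the first schedule below 5%, once its power is confirmed.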